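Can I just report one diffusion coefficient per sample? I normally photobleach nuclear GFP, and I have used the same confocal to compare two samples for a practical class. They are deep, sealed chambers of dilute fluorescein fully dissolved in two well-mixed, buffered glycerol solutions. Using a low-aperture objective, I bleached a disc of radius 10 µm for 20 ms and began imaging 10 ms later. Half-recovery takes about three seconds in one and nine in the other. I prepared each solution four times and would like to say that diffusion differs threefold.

Best answer: Molecules that linger under a bleaching beam are darkened more thoroughly than those passing quickly through, so a small slow population can have a large influence on recovery. That matters for your nuclear work, where a few percent of slow protein could shift a single fitted D without any change in the fast D. Some labs see such a pool with free GFP and others don't, so look for a repeatable early misfit when you analyse cells.

Here you have one small dye fully dissolved in a uniform liquid. Nothing is present to bind or trap part of it, and every molecule experiences the same solvent. So yes, use one coefficient per sample. Your bleach and delay together last only about one percent of the shorter half-time, which also makes the usual instantaneous-bleach approximation reasonable.

First, subtract the background. Divide the disc intensity by that of a distant, unbleached region to correct for fading, and scale the pre-bleach value to one.

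Second, check the radius w in the first post-bleach image. The standard disc model assumes a roughly uniform bleached column surrounded by plenty of unbleached solution. Make sure the spot doesn't drift, since that would indicate flow.

Third, fit the ordinary one-component disc recovery by least squares, including the plateau, and give the residuals a routine look. Find the time t½ at which the signal is halfway from its post-bleach value to that plateau.

Fourth, calculate D = 0.224w²/t½. Your approximate half-times give about 7.5 and 2.5 µm²/s.

Finally, average repeat bleaches within each preparation, and calculate a confidence interval for the ratio from the independent preparations. State the temperature, because the viscosity of glycerol solutions depends strongly on it.

You can tell the class that the dye diffuses about three times more slowly in the second solution. A second pool would only add parameters with no physical basis.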